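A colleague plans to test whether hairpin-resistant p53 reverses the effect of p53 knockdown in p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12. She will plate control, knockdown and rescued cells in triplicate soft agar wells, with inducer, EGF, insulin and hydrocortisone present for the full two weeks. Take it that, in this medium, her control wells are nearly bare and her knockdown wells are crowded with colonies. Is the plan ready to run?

Most people would start with the fully supplemented assay, and for her cells that is the right choice. A rescue experiment needs a clear distance between control and knockdown counts, so that a return toward the control level can be seen.

Continuous EGF, insulin and hydrocortisone become a problem when engineered mammary cells of this kind form many colonies with p53 still intact. Knockdown then contributes little, and there is hardly anything to reverse. In that situation, a workable course is to hold back all three supplements for three days, with serum present and the oncogene induced.

Her nearly bare controls and crowded knockdown wells settle the matter. The effect of p53 loss is plainly visible in the very medium she intends to use, so a withdrawal period would alter the conditions without solving any problem she has.

She should confirm knockdown and p53 re-expression by Western blot, plate the three lines together, and see whether the rescued count falls toward the control count. The plan should go ahead with continuous supplements.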